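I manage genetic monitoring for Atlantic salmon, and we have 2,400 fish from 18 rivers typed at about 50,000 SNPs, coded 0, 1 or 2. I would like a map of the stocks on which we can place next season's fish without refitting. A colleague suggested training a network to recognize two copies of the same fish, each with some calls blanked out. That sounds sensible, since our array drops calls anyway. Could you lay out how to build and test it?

Change how you make the copies. Random one-allele changes, called flips, should be the main augmentation in this contrastive training. Blanking, or masking, used alone can leave roughly four times the held-out classification error, and masking more heavily does not help. The likely, though untested, reason is that every visible call stays exact, so the network can match individual fingerprints without learning ancestry.

1. Hold out fish from every river.
2. For each copy in each batch, draw separate flipping and masking rates uniformly between 0 and 0.99. Keep this range even though it far exceeds real genotyping error.
3. Flip each marker with the drawn probability. Change 0 or 2 to 1, and change 1 to 0 or 2 with equal chance. Do not flag the changes.
4. Mask afterward, then one-hot encode four states, including missing.
5. Use two convolutional and three dense layers, with a three-dimensional output normalized to unit length.
6. Take two copies of one fish as anchor a and positive p, and other fish as negatives n. For each triple, subtract (a+p+2n)/4 and divide all three vectors by the largest resulting length. Minimize log(1 + Σ[exp(a·n − a·p) − exp(−2)]), summing over negatives.
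7. Pass unaltered genotypes, including next season's, through the trained encoder, and plot the sphere with an equal-area projection.
8. Assign held-out fish to rivers by their three nearest training neighbors. Cross flipping and masking maxima of 0, 0.5 and 0.99 over several seeds, treating gaps of about one percentage point as unresolved.
9. Hide a shared 20% of markers within each of several held-out groups, and confirm that fish do not cluster by missingness.

Step 8 matters because the evidence for flipping is limited to one architecture and strongly differentiated populations. The gain may differ among closely related rivers.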